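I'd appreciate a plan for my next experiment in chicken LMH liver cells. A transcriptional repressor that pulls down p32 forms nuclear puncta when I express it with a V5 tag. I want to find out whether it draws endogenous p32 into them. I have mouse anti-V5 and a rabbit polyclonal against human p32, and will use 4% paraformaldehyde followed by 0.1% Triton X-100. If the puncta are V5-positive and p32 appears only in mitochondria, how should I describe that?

A punctum lights up only when the protein is present and that particular antibody detects it there, so a blank has two readings. Under your fixation conditions, one polyclonal against human p32 stains overexpressed, truncated chicken GFP-p32 in nucleoplasm and cytoplasmic clumps but misses its nuclear puncta. The epitopes might be hidden, or those puncta might be artefacts lacking them; the cause is unknown. Your V5 signal vouches only for anti-V5.

Express chicken p32 residues 76–278 with N-terminal GFP, both alone and with your repressor, since the resulting puncta may be different structures. Run your unchanged stain with secondaries distinguishable from GFP and each other. Verify that anti-p32 labels the diffuse fusion, then look for its enrichment in V5 puncta containing GFP.

If it is enriched, describe your endogenous result as "no detectable enrichment". If GFP never joins those puncta, your antibody remains unvalidated there. If it misses GFP-positive puncta, another antibody or fixation is worth putting through the same check, though neither is a proven cure. Until something passes, report recruitment as undetermined.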